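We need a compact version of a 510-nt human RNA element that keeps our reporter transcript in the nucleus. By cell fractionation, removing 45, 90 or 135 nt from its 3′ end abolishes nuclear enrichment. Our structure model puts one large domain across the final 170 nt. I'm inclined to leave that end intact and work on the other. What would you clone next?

Clone 3′ deletions of 175, 182 and 190 nt, plus one lacking the neighboring domain as well. Your existing clones all carry a broken piece of the terminal domain, which might spoil an otherwise sufficient core. Discarding that piece could restore retention, though only the experiment will tell.

Fractionate these beside full-length and insert-free controls. Let the smallest dependably nuclear clone define the end, whatever the larger ones do. Quit trimming when further deletions, including another entire domain, all fail. If retention never reappears, leave that end intact.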